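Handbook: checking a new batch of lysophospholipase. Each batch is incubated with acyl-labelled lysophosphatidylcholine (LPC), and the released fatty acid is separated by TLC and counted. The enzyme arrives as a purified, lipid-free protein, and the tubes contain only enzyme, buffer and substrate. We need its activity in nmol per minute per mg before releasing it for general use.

1. Confirm what the tubes contain. Membranes bring their own LPC, which dilutes the label and sets the appropriate dose for partitioning assays, since a large excess can favour hydrolysis. This preparation brings no lipid, so the usual assay applies.
2. Add saturating LPC, because you want the batch's catalytic capacity.
3. Sample while release is linear, and subtract an enzyme-free blank to remove background.
4. Divide fatty acid counts by the stock specific activity, then by minutes and mg of protein. All the LPC came from the stock, so no dilution correction is needed.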